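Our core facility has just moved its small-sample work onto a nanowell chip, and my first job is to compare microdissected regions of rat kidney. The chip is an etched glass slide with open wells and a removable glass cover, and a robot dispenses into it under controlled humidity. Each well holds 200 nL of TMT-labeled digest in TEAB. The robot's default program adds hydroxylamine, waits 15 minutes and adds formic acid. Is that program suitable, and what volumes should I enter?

Yes, the default program suits your chip. Hydroxylamine becomes a concern when it is followed by formic acid inside polydimethylsiloxane (PDMS), where channels can darken and fill with bubbles. Such devices call for about an hour of quenching with Tris. Your wells and cover are glass, so there is no PDMS in contact with the reaction and no reason to change the quencher.

Once labeling has run for an hour, dispense 20 nL of 5% hydroxylamine into each well, which gives about 0.45%. Replace the cover and keep the 15-minute incubation at room temperature. Then dispense 55 nL of 25% formic acid to reach 5% in a total of 275 nL, after confirming that the wells hold that much. For other stocks, the volume to add is current volume × target concentration / (stock concentration − target concentration).

Keep the humidity control running throughout, since droplets this small dry quickly. Collect and pool the wells, then desalt on C18. As routine quality control, allow TMT to vary in the database search and report the fully labeled fraction.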